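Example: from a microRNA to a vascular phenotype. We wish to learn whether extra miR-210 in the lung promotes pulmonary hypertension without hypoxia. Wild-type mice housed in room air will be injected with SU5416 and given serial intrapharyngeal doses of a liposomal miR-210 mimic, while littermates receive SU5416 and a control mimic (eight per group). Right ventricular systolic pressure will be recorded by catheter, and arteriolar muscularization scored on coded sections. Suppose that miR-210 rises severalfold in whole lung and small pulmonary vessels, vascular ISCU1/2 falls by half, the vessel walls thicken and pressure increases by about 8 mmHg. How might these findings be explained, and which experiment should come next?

Both groups receive SU5416 and a liposomal mimic, so the difference between them can be assigned to miR-210. ISCU1/2 is a target of this microRNA and provides the scaffold on which iron–sulfur clusters are assembled. Halving it should impair respiratory complexes and aconitase, shift metabolism towards glycolysis and increase oxidant stress, all of which can favour vasoconstriction and wall thickening.

We might ask whether mimic escaping to the heart or other organs could be responsible. Airway dosing places by far the highest concentration in the lung, and the small fraction reaching the blood is diluted and cleared largely by the liver and spleen. To raise pulmonary pressure by 8 mmHg, that fraction would have to cause something as substantial as left heart dysfunction. Meanwhile, the microRNA has risen and its target has fallen in the very vessels that remodel. A pulmonary origin is much the better explanation.

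What remains open is whether ISCU1/2 carries the effect, since miR-210 has many targets. We therefore conclude that extra miR-210 promotes pulmonary hypertension without hypoxia in SU5416-treated mice, probably by repressing ISCU1/2. The next experiment is a rescue: repeat both treatments while delivering to the pulmonary endothelium either empty vector or ISCU lacking the miR-210 binding site. If ISCU loss is the link, restoring it should blunt both the muscularization and the rise in pressure.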